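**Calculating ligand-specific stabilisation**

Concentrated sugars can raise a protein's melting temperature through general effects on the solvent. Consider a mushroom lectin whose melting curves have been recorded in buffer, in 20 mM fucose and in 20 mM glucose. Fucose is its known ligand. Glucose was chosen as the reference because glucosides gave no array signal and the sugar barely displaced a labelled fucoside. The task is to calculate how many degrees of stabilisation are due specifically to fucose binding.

Subtracting the glucose shift assumes that glucose leaves the protein unoccupied, and neither screen establishes this. An anomeric tether keeps a sugar out of pockets that enclose that position, while displacement reveals only sites holding the label. Glucose could therefore bind elsewhere as strongly as fucose binds, and subtraction would be expected to understate specific stabilisation. The frequency of such sites is unknown, so validate the reference first.

Use isothermal titration calorimetry on free fucose, glucose and several alternative references. Begin with roughly 50 µM protein and twenty 2 µL injections of 20–50 mM sugar in matched buffer. Subtract the heats of sugar injected into buffer, and adjust concentrations to end severalfold above the dissociation constant, Kd. Where n[protein]/Kd falls below about 1, fix the poorly determined stoichiometry n at several plausible values and confirm that Kd scarcely moves. Verify flat traces at a second temperature, because some binding yields little heat.

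Next, express each sugar's Kd and half-inhibitory concentration (IC50) relative to those of fucose. Ratios within a few fold of each other are consistent with shared sites. A much greater IC50 ratio suggests separate sites. Test this with a structure of the complex, or see whether binding survives saturating fucose in both cell and syringe.

The deciding quantity is occupancy, [sugar]/(Kd + [sugar]), at the highest concentration used. At 20 mM, a Kd of 2 mM implies 91% occupancy, and even 80 mM implies 20%. Choose a reference with negligible occupancy, record its melting curve at 20 mM, and subtract its shift from the fucose shift.

If no calorimeter is available, compare concentration series of several dissimilar sugars against buffer alone before subtracting anything. Distrust a reference that stabilises more than the others, and state that its affinity remains undetermined.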